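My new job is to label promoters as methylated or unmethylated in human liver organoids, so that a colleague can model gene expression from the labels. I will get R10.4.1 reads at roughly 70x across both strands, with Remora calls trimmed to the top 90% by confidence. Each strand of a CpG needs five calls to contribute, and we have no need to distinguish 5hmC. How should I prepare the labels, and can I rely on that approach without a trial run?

I can rely on the direction of the problem. Filtering removes island and promoter sites disproportionately, even when average depth looks generous. Unmethylated sites also go missing far more often than fully methylated ones, although about half of those missing would be missed without a filter too. My colleague's model would inherit these gaps.

I can't take the size on trust. Losing about a tenth of island sites is a thinly supported guide, so I need a count, for which existing data from our pipeline will do.

Holding the threshold constant genome-wide, I'll tally total and passing calls per site and strand. For each context, I'll separate sites pushed below five from those that began there. I'll also flag survivors whose discarded share exceeds the genome-wide share. In CpG-rich promoters, precision in calling these methylated runs roughly 7 to 10 percentage points below that of such promoters overall.

Rockfish needs no trial to show that it keeps every call, but my count determines whether it merits the computing cost. If many promoter sites are lost or flagged, I'll build the labels with it. If few are, I'll keep Remora and report the gaps.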